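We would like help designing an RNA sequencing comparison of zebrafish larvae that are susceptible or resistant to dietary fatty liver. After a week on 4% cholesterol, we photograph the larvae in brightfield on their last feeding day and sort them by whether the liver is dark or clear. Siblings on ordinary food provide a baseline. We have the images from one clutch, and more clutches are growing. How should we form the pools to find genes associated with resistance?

Liver opacity in cholesterol-fed larvae strengthens over two days without food. Sorting on a feeding day could therefore put about a third of your responders into the "resistant" pool, and a one-day fast would help little.

Hold both diet groups in clean, food-free water for 48 hours, then image, sort and pool within each clutch. Confirm that controls stay clear. Because the timing is only lightly tested, follow some individuals at 0, 24 and 48 hours first. Few clear livers may remain, so establish that a resistant group exists before sequencing, and interpret expression as that of fasted animals.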